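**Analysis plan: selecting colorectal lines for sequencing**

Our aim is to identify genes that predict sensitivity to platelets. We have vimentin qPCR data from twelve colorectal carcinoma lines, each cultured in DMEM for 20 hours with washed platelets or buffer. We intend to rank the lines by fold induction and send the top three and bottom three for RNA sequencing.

These values arise after platelets pass through calcium-rich medium, where they probably activate prematurely, so low ranks may be misleading. Before ranking, we will retest each line with 0–3.5 mM EGTA added immediately before platelets. Doses will cluster around 2 mM, roughly matching DMEM's calcium, because exceeding 3 mM can nearly eliminate induction. We will select the dose maximizing platelet-induced vimentin without changing baseline, attachment or TGF-β responsiveness. Since supporting evidence is sparse, EGTA-free wells will establish any gain. Lines will then be ranked, with baseline expression reported alongside.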